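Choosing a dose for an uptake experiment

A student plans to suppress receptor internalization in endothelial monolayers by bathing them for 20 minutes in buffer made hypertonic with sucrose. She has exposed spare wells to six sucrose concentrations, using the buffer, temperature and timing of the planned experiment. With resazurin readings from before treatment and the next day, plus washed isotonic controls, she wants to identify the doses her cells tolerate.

Read the tolerated range directly from the sucrose curve. Divide each well's final signal by its initial signal, normalize to the controls, and keep the doses below the first appreciable decline.

A matched NaCl series becomes necessary when such a curve must represent shrinkage in other solutions, because sucrose can injure endothelium more than salt at equal nominal osmolality. Reports differ on this, so check it before transferring a limit. Here, however, the student will use exactly the treatment she tested. Any harm peculiar to sucrose properly belongs in her answer.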